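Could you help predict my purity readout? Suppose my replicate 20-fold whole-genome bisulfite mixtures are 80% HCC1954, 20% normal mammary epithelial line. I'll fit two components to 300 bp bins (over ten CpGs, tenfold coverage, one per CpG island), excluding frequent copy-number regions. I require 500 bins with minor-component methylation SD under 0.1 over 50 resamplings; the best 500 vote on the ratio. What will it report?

I first want to know whether 500 bins can pass the stability filter, since the normal line contributes only fourfold coverage. Assuming reads of about 100 bp, a bin holds roughly 60 reads, of which 12 are normal, each covering several CpGs. Where an island is nearly unmethylated in the normal line and heavily methylated in HCC1954, those reads separate cleanly, and I would roughly estimate a minor-component SD of 0.03 to 0.08. Intermediate or thinly covered bins will often fail, but this cancer line has extensive island hypermethylation, so finding 500 seems likely.

Next I wonder whether the wrong bins could win the vote. Imprinted islands and other allele-specific methylation can give stable splits near 50:50, and heterogeneity within the tumour line can give other ratios. To move the peak, though, they would have to outnumber the clean differences between the lines at some common value. Imprinted islands are few and heterogeneous bins should scatter, so I expect a tail or small secondary peak.

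Then there is what 80% means. HCC1954 is roughly tetraploid, and excluding frequent copy-number regions does not remove a genome-wide difference in DNA per cell. If the mixtures were made by cell count, the tumour would supply roughly 89% of the DNA. I take these to be mixtures of reads or DNA, in which case overall ploidy is already absorbed into the 80%, and remaining local gains and losses mainly broaden the vote.

I expect the fit to succeed and report a minor fraction near 0.20 and a major fraction near 0.80, within a few percentage points across replicates. The fit itself does not identify which component is tumour, so a printed value of 0.20 denotes the normal line here. HCC1954 is the major, island-hypermethylated component, giving a purity of about 80% by DNA.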